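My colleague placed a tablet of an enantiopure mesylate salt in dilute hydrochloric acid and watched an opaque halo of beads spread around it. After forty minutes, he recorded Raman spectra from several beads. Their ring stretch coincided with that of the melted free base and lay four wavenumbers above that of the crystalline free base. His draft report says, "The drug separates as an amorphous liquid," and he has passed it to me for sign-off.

I cannot approve that sentence yet. A polymorph absent from his references could have the same ring stretch and retain the beads' roundness. He should repeat the run, imaging the wet tablet surface, halo and cloudy liquid every few minutes by second harmonic generation, which reveals enantiopure crystals. He should verify a narrow signal at half the laser wavelength, rotate the polarization, and use Raman overlays to exclude residual salt. The word "amorphous" belongs only to places and times showing both no order and a full spectral match to the melt.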